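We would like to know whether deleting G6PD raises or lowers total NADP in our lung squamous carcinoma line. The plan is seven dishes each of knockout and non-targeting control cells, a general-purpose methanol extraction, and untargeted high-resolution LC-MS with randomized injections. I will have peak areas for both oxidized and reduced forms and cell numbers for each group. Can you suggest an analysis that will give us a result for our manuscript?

The usual analysis tests the peak areas and reports the sign of the difference, but for NADP that sign can be wrong despite replicates and matched controls. One case in cultured cancer cells is the whole evidence. Poor preservation during general-purpose extraction is a possible cause, but none is established.

Add a calibrated measurement on newly grown knockout and control dishes, since reinjection cannot repair an extract. Rinse twice in PBS, use no trypsin, and quench over dry ice with acidified 2:2:1 acetonitrile:methanol:water containing the internal standard 15N5-ADP. Acid destroys NADPH, so promptly add 3 volumes of 2 M ammonium bicarbonate to every 22 of extract to reach pH 8. Freeze-thaw and sonicate three times, spin down, and hold the extracts on ice. Run targeted LC-MS with separate NADP+ and NADPH calibration curves, and divide the results of both assays by cell number.

Publish a direction that both support. Should they differ, spike each form into both groups at extraction to assess recovery. Publish the targeted finding alongside the disagreement, unless uneven recovery could have produced it, in which case leave the direction unresolved.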